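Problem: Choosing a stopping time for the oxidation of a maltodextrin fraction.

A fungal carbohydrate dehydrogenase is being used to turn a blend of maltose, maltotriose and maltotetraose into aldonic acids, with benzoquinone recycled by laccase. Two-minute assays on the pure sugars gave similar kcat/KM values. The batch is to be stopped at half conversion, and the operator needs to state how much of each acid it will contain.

The customary estimate shares out the turnover in proportion to kcat/KM times concentration. However, constants from brief assays on lone sugars can understate an enzyme's preference for longer chains when they compete. Even matching time courses on the pure sugars do not exclude this.

Remedy: Follow the blend itself.

1. Set up triplicates of each sugar alone and of an equimolar mixture, using the production acceptor system. Keep both enzymes constant per reducing end.
2. Sample at about 1, 3, 7 and 24 hours, moving the times earlier if needed. Finished reactions conceal any preference.
3. Quantify all three sugars and all three acids by hydrophilic interaction chromatography, calibrating each separately. Sugar plus acid should stay constant for each length. If it does not, suspect a hydrolase.
4. From the fractions converted, f, calculate ln(1 − fA)/ln(1 − fB) for each pair, and compare it with the kcat/KM ratio, allowing for both errors.

Confirm the stopping time on the real feed. Evidence for this bias comes from one enzyme acting on other sugars, so yours may follow its constants after all.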